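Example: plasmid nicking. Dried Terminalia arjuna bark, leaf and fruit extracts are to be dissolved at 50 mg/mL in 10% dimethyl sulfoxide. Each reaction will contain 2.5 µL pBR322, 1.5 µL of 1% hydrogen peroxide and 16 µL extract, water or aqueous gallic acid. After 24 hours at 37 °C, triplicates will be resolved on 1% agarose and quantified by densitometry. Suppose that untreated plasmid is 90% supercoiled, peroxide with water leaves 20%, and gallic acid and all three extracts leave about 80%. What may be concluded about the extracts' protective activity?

The extracts bring dimethyl sulfoxide (DMSO) into the reaction, whereas the water and gallic acid controls do not. Adding 16 µL of a 10% solution to a 20 µL reaction gives 8% DMSO, or roughly 1.1 M. This matters because peroxide nicks DNA mainly through hydroxyl radicals generated by trace metals, and DMSO is an efficient hydroxyl radical scavenger.

The amount is ample to affect the result. DMSO is in roughly fiftyfold molar excess over the peroxide, which is about 22 mM, and it can substantially suppress radical nicking of plasmid at concentrations far below 1 M. The solvent alone could therefore account for most or all of the improvement from 20% to 80% supercoiled. Identical protection by bark, leaf and fruit fits that explanation, although it would also fit three active extracts that had each reached a ceiling at 40 mg/mL.

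Gallic acid, being in water, can be said to protect under these conditions. For the extracts, the result shows only that extract plus DMSO protects. They may well contain effective antioxidants, but these gels cannot establish that, rank them or equate them with gallic acid.

The experiment needs a control of peroxide with 8% DMSO. Because that control may leave little damage to prevent, the extracts should preferably be redissolved in water and tested as a dilution series. Protection that rises with dose above a matched solvent control could then be credited to the plant material.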